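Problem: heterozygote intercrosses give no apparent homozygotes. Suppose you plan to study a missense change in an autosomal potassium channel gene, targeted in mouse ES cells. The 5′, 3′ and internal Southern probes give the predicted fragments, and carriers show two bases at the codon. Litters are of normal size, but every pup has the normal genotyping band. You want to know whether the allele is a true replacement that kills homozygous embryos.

Measure dosage before inferring lethality. A targeted chromosome can carry a tandem duplication tens of kilobases long, with a normal copy beside the mutant one. The Southern fragments are too short to reveal it, and homozygotes keep the normal band, so they get scored as heterozygotes.

1. Take DNA from wild-type mice and definite heterozygotes, meaning carriers with one wild-type parent. Use the present colony, because the ES clone alone cannot vouch for it.
2. Run quantitative or digital PCR for the mutated exon, detecting both versions, and for a reference on another autosome.
3. Calculate copies as 2 × (target/reference in the carrier) ÷ (target/reference in wild type).

Three copies, with normal outnumbering mutant 2:1, mean that a normal copy remains. Confirm this on fresh DNA, then retype the intercross pups by dosage, expecting four copies in homozygotes, and either characterize the allele or switch clones. Two copies at 1:1 mean that replacement was clean, so set up timed matings to look for the missing embryos.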